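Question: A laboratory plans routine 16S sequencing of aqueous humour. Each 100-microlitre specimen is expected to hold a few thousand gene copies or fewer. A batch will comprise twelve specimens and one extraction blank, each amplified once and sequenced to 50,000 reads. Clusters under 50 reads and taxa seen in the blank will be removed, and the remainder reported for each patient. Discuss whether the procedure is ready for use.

Model answer: The procedure treats one aliquot as a complete inventory of a very dilute mixture. When a component averages a molecule or less per aliquot, many aliquots contain none of it, and no single one reveals everything the others hold.

Most reagent contaminants are this scarce. Each specimen will draw its own assortment, and with little competing template these can easily exceed 50 reads. Many will be missing from the blank, so patients' reports will list too many bacteria, often believable skin or oral species.

The procedure is therefore not ready, because a taxon's absence from the blank does not establish its presence in the eye. The laboratory should first check that blanks divided before PCR share a dominant contaminant. If so, it should identify each control's five leading contaminants and, within each specimen, call the abundance of the highest of these C. Taxa above C are accepted, and those below 0.2 × C are omitted. Those between are reported as likely only if absent from every blank. Without a consistent dominant contaminant, these specimens need replicate PCRs, with reporting limited to reproducible taxa that controls cannot explain.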